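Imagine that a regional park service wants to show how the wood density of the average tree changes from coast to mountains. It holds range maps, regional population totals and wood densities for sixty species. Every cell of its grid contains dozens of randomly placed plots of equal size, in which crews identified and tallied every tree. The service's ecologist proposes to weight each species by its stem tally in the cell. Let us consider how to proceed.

Always ask where the weights came from. When people have only ranges and population totals, they often divide one into the other and treat the result as a local density. A species then receives the same density at its sparse margin as in its heartland, and the wrong species can control a cell's mean. If local abundance has little relation to the trait, an ordinary average across species usually does as well or better.

Here, though, crews tallied trees in random plots inside every cell. The weights are measurements of local abundance, so that source of error is absent and the ecologist is right.

Pool the plots in each cell. Multiply each species' stem count by its wood density, add the products, and divide by the total number of stems. To express sampling uncertainty, resample whole plots within the cell and repeat the calculation. If one pine makes up most of the stems, it should largely determine the answer, and giving a rare maple the same influence would discard good information.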